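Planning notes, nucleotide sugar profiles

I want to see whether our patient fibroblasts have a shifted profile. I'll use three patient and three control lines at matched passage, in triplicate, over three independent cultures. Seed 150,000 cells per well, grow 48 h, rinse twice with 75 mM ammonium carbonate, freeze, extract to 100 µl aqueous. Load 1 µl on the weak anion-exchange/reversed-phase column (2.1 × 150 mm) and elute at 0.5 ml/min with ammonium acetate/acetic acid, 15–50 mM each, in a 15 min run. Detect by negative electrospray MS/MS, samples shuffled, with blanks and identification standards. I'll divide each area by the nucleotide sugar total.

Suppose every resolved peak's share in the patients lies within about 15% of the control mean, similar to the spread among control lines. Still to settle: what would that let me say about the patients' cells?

Each share depends on the amount of that sugar and on how well it ionizes, so could co-eluting material be masking a real shift? I'm injecting only 1% of each extract, roughly a few thousand cells' worth, which is a light load for this column. The volatile rinse removes most medium salts, and anion exchange retains the nucleotide sugars beyond much of what remains. Both groups are also fibroblasts grown and extracted alike, so any suppression of a given peak should be similar and largely cancel in the comparison. To produce a falsely flat profile, it would have to differ in the patients by just the amount needed to offset each real change. That is implausible here, and shuffling takes care of systematic bias from drift.

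Dividing by the total means that I'm measuring composition, so the statement will be about proportions and not absolute pool size. The biological comparison is three lines against three, with the repeated cultures making each line's estimate firmer. A consistent large change, such as a halving or doubling of one share, should stand well clear of a 15% spread.

I could say that, under these culture conditions, the patients' fibroblasts have a relative profile of the resolved nucleotide sugars comparable to that of controls, with no shift apparent beyond the roughly 15% variation among normal lines.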